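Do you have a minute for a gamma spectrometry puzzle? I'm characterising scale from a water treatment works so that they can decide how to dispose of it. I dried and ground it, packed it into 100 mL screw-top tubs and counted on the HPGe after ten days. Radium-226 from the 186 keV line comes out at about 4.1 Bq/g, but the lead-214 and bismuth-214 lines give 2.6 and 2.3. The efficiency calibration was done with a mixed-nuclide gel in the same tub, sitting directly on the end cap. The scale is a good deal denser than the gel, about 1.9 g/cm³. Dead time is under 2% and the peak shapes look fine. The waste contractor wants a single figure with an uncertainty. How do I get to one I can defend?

Don't average them. The 186 keV result is probably inflated by uranium-235, while the daughters are probably reading low. I'd base the figure on lead-214 after resealing and recounting.

1. Check for uranium first. Its 185.7 keV line is inseparable from radium's at 186.2. Look in your existing spectrum for uranium-235 at 143.8, 163.3 and 205.3 keV, and protactinium-234m at 1001 keV. With natural uranium in equilibrium, radium supplies about 57% of the peak, turning 4.1 into roughly 2.3 Bq/g. That is suggestive, but water treatment separates the two elements, so measure the uranium rather than using that factor.

2. Retain the radon. Ten days gives only 84% ingrowth of whatever was lost in preparation, and screw tops leak. Fill a radon-tight container completely, or heat-seal the tub in aluminium laminate, and wait 25 to 30 days. Counts at the start and weekly will show the rise.

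3. Correct for coincidence summing. On the end cap, this probably explains bismuth-214 reading below lead-214. Use 295 and 352 keV, and check by counting sample and standard about 10 cm away. The standard's cobalt-60 and yttrium-88 lines, if present, also sum.

4. Correct for self-absorption. The denser scale makes every line read low, especially 186 keV, so this can't explain the gap. Use EFFTRAN or LabSOCS with the actual density and composition, particularly any barium.

Take the weighted mean of the corrected lead-214 lines, then add the shared calibration, attenuation and subsampling uncertainties in quadrature. Prepare three tubs and check against a radium reference material. An expanded uncertainty of 10 to 15% (k = 2) is realistic. Report on a dry basis, with the moisture content.

If the contractor can't wait, offer the attenuation-corrected 186 keV result as a provisional upper bound. If it still won't reconcile, send a portion for radiochemical radium and ICP-MS uranium. Ask now whether they also need radium-228, thorium-228 and lead-210, since these can change the disposal route.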